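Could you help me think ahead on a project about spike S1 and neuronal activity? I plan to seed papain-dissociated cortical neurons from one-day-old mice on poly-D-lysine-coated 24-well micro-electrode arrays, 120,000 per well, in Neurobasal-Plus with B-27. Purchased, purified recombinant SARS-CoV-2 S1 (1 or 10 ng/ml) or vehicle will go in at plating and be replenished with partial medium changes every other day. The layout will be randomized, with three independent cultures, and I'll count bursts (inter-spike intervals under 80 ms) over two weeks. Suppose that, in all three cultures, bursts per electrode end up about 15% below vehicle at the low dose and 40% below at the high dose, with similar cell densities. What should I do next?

A graded fall across three cultures with similar densities would be good evidence that the preparation reduces bursting. The vehicle, though, doesn't match everything in the vial, and any contaminant rises with dose just as S1 does.

Endotoxin is the obvious candidate, because postnatal cortical cultures contain glia, including some microglia, whose cytokines can alter network activity. At a typical specification of under 1 EU per microgram, your top dose would deliver under 0.01 EU/ml, or roughly 1 pg/ml. That is probably tens to hundreds of times too little for a 40% drop in serum-free medium, and the low dose would carry a tenth as much. Stabilisers and salts will be diluted many thousandfold, and any carrier albumin is trivial beside that in B-27. A potent host-cell protein or an effect of the tag is also unlikely, but S1 itself is only about 130 pM at your top dose, so its specificity deserves a direct test.

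Adding protein at plating could also change attachment or neurite growth. There is too little S1 to mask the poly-D-lysine, especially against all that albumin, but similar cell counts don't establish similar wiring. Slower maturation would give fewer bursts, as would slightly slower firing that misses your 80 ms cutoff.

I would provisionally read this as an S1 effect, and test that next by removing S1 from the preparation. Compare 10 ng/ml with the same material depleted on anti-S1 beads or mock-depleted on isotype beads, alongside bead-treated vehicle. Confirm removal by ELISA, check the lot's endotoxin, and keep azide out of the cultures. I expect depletion to restore bursting while mock-depleted material still suppresses it. If suppression survives depletion, something else in the vial is responsible. Once specificity holds, compare exposure from plating with addition to mature networks, tracking firing rate, active electrodes and synapse density to separate impaired development from direct suppression.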